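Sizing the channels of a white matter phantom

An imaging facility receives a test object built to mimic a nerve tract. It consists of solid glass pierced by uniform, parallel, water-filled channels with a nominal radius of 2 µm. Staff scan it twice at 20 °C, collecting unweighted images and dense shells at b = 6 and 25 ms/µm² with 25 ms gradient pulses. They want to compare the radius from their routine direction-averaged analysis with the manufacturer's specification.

Signals of this kind arise because water moves freely along a channel but is confined across it. Strong diffusion weighting suppresses the signal except where the gradient is nearly perpendicular to the walls. The directional average therefore falls as 1/√b, with a little extra attenuation that encodes the fourth power of the radius.

In brain tissue, other structures can share that signal. Thick glial processes may raise the apparent radius by the same amount at every scan. Tissue work therefore calls for comparing spherical-mean and spherical-variance radii, which must match under a single-compartment model. The variance removes somas, yet processes can bias both upward, typically the mean more.

This object, however, holds water only in its channels. Solid glass contributes no signal, and there are no cells. The routine analysis is appropriate, and it proceeds as follows.

1. Set the free diffusivity D₀ to that of water at 20 °C, about 2.0 µm²/ms.

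2. Confirm that the pulses are long enough. Here r²/D₀ is about 2 ms, comfortably below the duration δ of 25 ms.

3. Fit each shell with spherical harmonics up to sixth order under a Rician likelihood. Divide the zeroth-order magnitude by the unweighted signal to obtain the spherical mean, SM.

4. Pool interior voxels until SNR reaches 100 or preferably more. This deserves the most care, because the attenuation carrying the radius is small.

5. For each shell, calculate y = √b·SM and κ = 7γ²G²δ/(48D₀), where γ is the gyromagnetic ratio and G is the gradient strength.

6. Evaluate r = [ln(y₁/y₂)/(κ₂ − κ₁)]^(1/4), numbering the weaker shell first.

Report the result as the channel radius, using the second scan to gauge precision. If it misses the specification, examine noise, gradient calibration, temperature and manufacturing tolerance.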